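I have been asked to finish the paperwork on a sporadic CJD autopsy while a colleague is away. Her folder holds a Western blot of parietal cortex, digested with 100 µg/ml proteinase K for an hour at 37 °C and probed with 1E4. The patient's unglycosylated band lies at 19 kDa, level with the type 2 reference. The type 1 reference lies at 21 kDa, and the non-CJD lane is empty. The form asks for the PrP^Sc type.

Is there any reason to doubt that band? I know that 1E4 can show type 1 material at 19 kDa when digestion is mild, around 5–10 µg/ml, and that protease-sensitive abnormal PrP can look similar. That is why the type has to come from whatever survives above 25 µg/ml. But she used 100 µg/ml, and her references separate properly beside a blank negative lane. I am already looking at the surviving fragment, so the ordinary reading applies. I will enter type 2, note the antibody and digestion conditions, and send the form.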